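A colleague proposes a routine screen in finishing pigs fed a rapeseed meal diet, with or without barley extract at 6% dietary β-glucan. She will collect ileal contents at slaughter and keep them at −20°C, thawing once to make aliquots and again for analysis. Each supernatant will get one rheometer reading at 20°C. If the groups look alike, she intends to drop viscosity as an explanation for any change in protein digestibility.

Readings like these come from whatever remains in the liquid after freezing, thawing and spinning, so they reflect handling as well as diet. For pigs on this extract, that preparation yields values at or slightly above the control. The same supernatants separate by severalfold or more once both groups are heated. Her plan is therefore likely to discard viscosity on inadequate grounds.

She should centrifuge at 12,000 × g for 10 minutes and keep her intended reading, using 129 s⁻¹. Each supernatant should then spend 10 minutes at 80°C, return to 20°C and be read again. Control viscosity about doubles with heat, so an unheated control would exaggerate the extract's effect. The heated groups must be compared with each other, and the unheated results shown alongside.

Whether the heated or unheated figure better reflects the ileum is undecided. To link either to digestibility, she should split a few fresh samples per diet, take both readings before and after storage, and see which stored value matches the fresh, unheated one. I recommend approving the screen with these additions and deleting the rule for dropping viscosity.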